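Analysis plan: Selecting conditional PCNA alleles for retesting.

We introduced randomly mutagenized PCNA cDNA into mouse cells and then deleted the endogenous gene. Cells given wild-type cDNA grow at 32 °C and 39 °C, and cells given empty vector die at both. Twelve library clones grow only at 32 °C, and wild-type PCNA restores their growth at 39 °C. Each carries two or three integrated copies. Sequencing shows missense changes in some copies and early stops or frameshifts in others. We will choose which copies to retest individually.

The natural first move is to set aside the early truncations and favor substitutions likely to destabilize the protein. That is the approach we will take.

It would mislead if the causal gene might be needed only in the heat. A complete loss could then produce temperature sensitivity, and we would have to retain truncations and disregard dispensability at 37 °C. Here, however, rescue ties the defect to PCNA, and the empty-vector cells die at 32 °C. A null copy cannot be what supports growth in the cold.

We will therefore rank full-length missense copies by conservation, burial of the altered residue and predicted effect on folding or trimer contacts. The leading copy from each clone will be expressed alone in fresh cells, with the endogenous gene deleted at 32 °C. Growth will be measured at both temperatures beside wild-type and empty-vector controls. We will accept alleles that support growth at 32 °C but not at 39 °C. Where an accepted copy has several substitutions, we will test them separately.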